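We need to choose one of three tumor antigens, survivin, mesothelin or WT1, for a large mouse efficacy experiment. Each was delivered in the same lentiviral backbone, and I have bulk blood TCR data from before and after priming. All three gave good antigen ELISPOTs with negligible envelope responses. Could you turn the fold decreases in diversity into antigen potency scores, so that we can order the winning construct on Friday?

Hold the order, because those scores could mostly reflect the vector preparations. Even with quiet envelope wells, an empty backbone can reduce diversity as much as a vaccine, perhaps tenfold, though evidence is limited. Measure this by sequencing empty-vector mice matched for production, dose, route and schedule. At equal depth, calculate D = exp(−Σ p ln p) from clonotype frequencies, and compare each animal's log10(D_after/D_before) across groups. Credit antigens only with the excess. Also compare clones above 1% and V/J usage against those controls, since both may discriminate better.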